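How can a survey find something that isn't there?

Crystallographers detect small molecules bound to a protein by looking for crystals that differ from the average. Floppy protein loops also differ between crystals, and can generate far more signals than binding does. Crystals soaked in solvent alone expose them.

Ecologists record a plot as occupied when they hear a call or find fresh droppings. Occasionally the call comes from next door or the droppings are old. Over many visits, empty plots acquire residents.

Both methods give ordinary material many chances to be mistaken for a discovery.

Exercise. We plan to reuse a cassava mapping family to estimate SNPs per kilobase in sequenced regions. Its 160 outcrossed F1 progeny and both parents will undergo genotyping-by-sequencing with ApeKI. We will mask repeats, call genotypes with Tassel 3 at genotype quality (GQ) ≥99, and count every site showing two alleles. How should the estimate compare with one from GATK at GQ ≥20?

Solution. One discordant observation is enough to add an item to this count. When uneventful cases vastly outnumber interesting ones, even rare mistakes can rival the real finds. Monomorphic sites, where the family has only one allele, are our empty plots and solvent-only crystals. A false heterozygote is the misplaced call or wandering loop, so SNP density will come out too high.

Which caller suffers more cannot be deduced. Limited evidence from older versions indicates that Tassel 3, despite the higher cutoff, can produce about thirty times as many spurious SNPs. Checking shared, segregating markers misses this, because the excess lies at monomorphic sites.

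Take each caller's whole output, keeping sites called in at least 80% of plants. Compute observed heterozygosity (Ho) and minor allele frequency (MAF), then count errors by class:

- Ho <0.2: every call carrying the minor allele.
- Ho 0.2–0.8, MAF ≤0.37: minor-allele homozygotes and inconsistent parents.
- Ho 0.2–0.8, MAF >0.37: homozygous parents.
- Ho >0.8: homozygous progeny and heterozygous parents.

Compare callers at cutoffs giving equal numbers of calls in the middle classes, and exclude the first class from the SNP count.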